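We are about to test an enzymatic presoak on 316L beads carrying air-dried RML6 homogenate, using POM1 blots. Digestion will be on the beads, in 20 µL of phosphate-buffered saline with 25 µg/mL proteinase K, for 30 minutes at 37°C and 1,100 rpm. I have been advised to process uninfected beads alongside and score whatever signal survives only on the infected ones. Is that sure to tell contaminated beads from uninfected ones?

Yes, for contamination the blot can detect. In your system, normal prion protein disappears, while infected beads keep weaker bands at the undigested positions. Without that comparison, you would look for the customary 6–8 kDa shift and mistake contamination for failed digestion. The two scoring rules have not been formally compared, but this one does separate the beads.

Give both sets identical drying, presoaking and washing. Redo the digestion with adjustments if uninfected beads retain bands or undried infected homogenate fails to shift. Otherwise, score surviving bands as contamination, shifted or not.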